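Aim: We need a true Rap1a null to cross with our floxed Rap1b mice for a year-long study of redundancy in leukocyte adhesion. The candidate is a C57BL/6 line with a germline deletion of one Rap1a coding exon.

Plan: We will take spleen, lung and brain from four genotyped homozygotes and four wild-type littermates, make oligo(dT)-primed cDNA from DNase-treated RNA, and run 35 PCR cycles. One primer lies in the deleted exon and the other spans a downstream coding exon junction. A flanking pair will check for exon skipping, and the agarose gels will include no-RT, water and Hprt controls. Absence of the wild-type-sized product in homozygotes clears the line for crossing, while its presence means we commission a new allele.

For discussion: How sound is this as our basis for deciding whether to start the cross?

Our homozygotes lack the binding site for one primer, so the targeted allele cannot give the diagnostic product whether or not it still makes a working protein. A blank lane would mostly repeat the genotyping. The flanking pair is more informative, because it can reveal a transcript that joins the remaining exons, but our decision rule makes no use of it.

A band would be just as easy to misread. If the exon is gone from the germline, a product containing it must come from somewhere else. Rap1b is similar enough to be a candidate, depending on our primers. A processed Rap1a retrocopy is a more awkward risk, because it would already have its exons joined and could give exactly the expected size despite our junction primer. DNase and the no-RT lanes cover genomic copies, and the water lane covers reagent contamination, but a transcribed retrocopy would pass all those checks. After 35 cycles, a scarce transcript in a homozygote could look much like the real message in a wild type, and we might replace a perfectly good allele.

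Hprt makes failed cDNA an unlikely explanation for a blank lane, and littermates make strain background a small concern. Four mice and three tissues cannot resolve the main ambiguity, though, since either misleading result could repeat in every sample. What our adhesion study needs is the absence of functional Rap1a in leukocytes, and we can be quite sure that band size alone will not establish it.

We should hold the cross briefly and replace the rule with two checks. First, we sequence the flanking products and any wild-type-sized band from homozygotes, comparing them with the whole genome to establish their source and reading frame. Second, we blot leukocytes with an antibody shown to distinguish Rap1a from Rap1b, whose epitope lies outside the deletion. If the remaining transcript cannot encode a functional GTPase and the protein is undetectable, we start the cross. We commission a new allele only if the targeted locus still makes a plausibly functional product, since retargeting it would not remove a transcript made elsewhere.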